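When recovery depends on what a thing is stuck to, the recovered sample can misrepresent its source. Neutrophils, for instance, can be purified from mouse blood by pulling out the other cell types. Those with platelets bound to them are probably pulled out too, so a poor yield need not mean that the blood held few.

Skinning a red deer also sorts by attachment. Nodules of one parasitic worm follow the hide, while those of a related species mostly remain on the carcass. Inspect hides alone, and a double infection looks single.

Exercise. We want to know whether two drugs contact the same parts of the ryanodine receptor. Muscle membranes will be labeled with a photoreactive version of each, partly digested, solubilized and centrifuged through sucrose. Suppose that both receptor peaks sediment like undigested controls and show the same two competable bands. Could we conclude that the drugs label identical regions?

Solution. Only fragments that stay bound to the complex enter this comparison. The peak is equivalent to the hide or the purified cells, and the remaining fractions to what was left behind. If one drug also labels a detachable region, two different patterns will look alike. So far, we could claim agreement only within the peak.

A proteolyzed receptor can keep its usual position while a large, heavily labeled fragment stays near the top. Detergent is the probable cause, though the evidence covers just one fragment. For each drug, examine all fractions and the pellet, with and without competitor during labeling. Establish the identity of competable bands by sequencing or mass spectrometry, because proteins such as the calcium pump can also carry label. Then check both maps against labeled, purified receptor that is digested and put straight on a gel.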